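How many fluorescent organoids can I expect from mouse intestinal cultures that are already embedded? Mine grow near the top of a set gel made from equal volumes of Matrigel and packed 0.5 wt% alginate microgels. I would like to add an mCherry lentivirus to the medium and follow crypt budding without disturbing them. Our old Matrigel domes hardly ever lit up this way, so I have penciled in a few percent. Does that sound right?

The alginate microgels are the detail that matters, because they make your old domes a poor guide. Set Matrigel nearly blocks lentiviral labeling, but this 1:1 composite largely removes the barrier. Start from roughly 80–90% positive organoids. Your estimate could be more than tenfold too low.

It seems reasonable that Matrigel between the particles, or alginate's tight textbook mesh, would stop the vector. Neither predicts delivery through this mixture. Dilute alginate might have larger pores or bind little protein, but the mechanism is unproven.

The evidence is limited to breast cancer organoids and one reporter, so check your intestinal cultures first. Add vector to the medium over spare gels at a few doses and exposure times. Include pure Matrigel, suspension-transduced and vector-free controls. After a few days, count positive organoids and labeled cells within each, across depths. A positive organoid may be only partly labeled.

If only the suspension control works, check dose, depth and microgel preparation. Do not add more alginate, since concentrated microgels or extra slurry make crypts shorter and wider.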